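A neuroscientist would naturally assume that terminals where fusion proteins are associated are ready to release transmitter. Yet I read that cutting one of the three proteins stops release while the fluorescence signal between the others persists there, probably because they still pair up.

My other reading was on simulated urea. One automatically generated model gives a respectable crystal when merely relaxed to an energy minimum, then loses all order at room temperature, probably through excessive charges. Both checks ask less of the system than the real task does.

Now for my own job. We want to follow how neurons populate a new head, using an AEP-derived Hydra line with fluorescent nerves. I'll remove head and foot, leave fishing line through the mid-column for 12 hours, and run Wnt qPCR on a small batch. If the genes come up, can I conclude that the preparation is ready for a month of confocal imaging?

I too would be accepting a modest achievement as evidence of a bigger one, and everything that fails between them would pass. Wnt expression is my paired proteins or my tidy starting crystal. Building a head is the real task, and I could spend the month filming healed punctures.

For AEP this goes beyond analogy. It upregulates Wnt genes after this wound, as Basel and 105 do, but only those two grow ectopic heads. I should expect our line to follow its parent.

I'll first run the parental stock beside Basel and count ectopic tentacles at four days. If ours makes none, I'll stain neurons in a Basel time series instead. Should I want aboral heads there, I'll thread lengthwise for 12 hours and then cut off the oral half to lift its suppression.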